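An insect anatomist would naturally assume that blue fluorescence marks resilin, the rubbery protein in a froghopper's jumping spring. But the neighbouring cuticle shines blue too, and the usual confocal laser probably excites resilin poorly. Outline the blue, and you are likely to outline too much.

A microbiologist makes a similar assumption, that changing optical density means changing cell numbers. Yet bacteria can bleach a dark wood-derived broth as they multiply, probably by degrading its components, and their growth reads low. So a bystander in your channel can add signal by being there, or hide it by fading.

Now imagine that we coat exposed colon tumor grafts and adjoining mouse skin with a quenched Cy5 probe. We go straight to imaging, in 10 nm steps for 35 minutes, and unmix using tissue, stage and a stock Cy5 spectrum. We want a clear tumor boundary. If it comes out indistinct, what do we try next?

Who is our bystander? We never removed the intact probe, and it isn't perfectly dark. It illuminates normal tissue, as cuticle does around resilin. As it drains, it masks real gains, as the broth does. We might wrongly decide that the tumor has little enzyme.

What the analogies can't tell you is that intact probe can emit a shifted spectrum. So capture it on skin immediately after application. Capture activated probe on tumor at its peak, around half an hour. Take the autofluorescence out of both, and check that they differ beyond replicate noise. Then unmix with and without the intact component, to learn how much your boundary improves.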